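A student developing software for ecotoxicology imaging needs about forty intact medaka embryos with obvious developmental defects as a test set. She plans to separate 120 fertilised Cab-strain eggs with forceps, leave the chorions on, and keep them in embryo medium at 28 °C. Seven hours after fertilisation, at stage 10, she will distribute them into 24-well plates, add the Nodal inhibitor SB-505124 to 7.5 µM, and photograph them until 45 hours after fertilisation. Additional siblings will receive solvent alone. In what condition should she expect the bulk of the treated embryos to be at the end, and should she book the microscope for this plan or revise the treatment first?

We could miss forty usable embryos in two ways: most might look normal, or most might disintegrate before the last photograph. Normal appearance would follow if the drug never reached its target, and the tough medaka chorion makes that worth considering. Mechanical toughness does not imply exclusion of a small, fairly lipophilic molecule, though, and exposure here lasts 38 hours. Removing the chorions would add handling damage to a set that needs to stay intact.

Dose and timing could also leave them looking normal. However, 7.5 µM is well above the concentration needed to inhibit the relevant receptors in cells, leaving some room for incomplete uptake. Stage 10 is early blastula, several hours before gastrulation, so the inhibitor should arrive while Nodal is still needed to specify mesendoderm. Even partial inhibition should disturb the anterior midline.

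Would we be looking too early? Medaka develop more slowly than zebrafish, but by 45 hours at 28 °C the controls should have a clear axis, eyes and somites. Against that, shortened axes, deficient somites and reduced or fused eyes should be conspicuous. The solvent siblings will distinguish these from effects of forceps, vehicle or plate conditions.

Wholesale death seems less likely than malformation. Losing Nodal signalling is eventually lethal, but it primarily changes cell fates, and embryos this young live on yolk without depending on circulation. Some may collapse during epiboly, yet we need only one in three to be both intact and abnormal, which allows considerable loss.

She should book the microscope and run the treatment as planned. We expect most treated embryos to be intact at 45 hours but plainly malformed, with shortened axes and head and midline defects. The exact proportion is uncertain, but we are reasonably confident she will get her forty.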